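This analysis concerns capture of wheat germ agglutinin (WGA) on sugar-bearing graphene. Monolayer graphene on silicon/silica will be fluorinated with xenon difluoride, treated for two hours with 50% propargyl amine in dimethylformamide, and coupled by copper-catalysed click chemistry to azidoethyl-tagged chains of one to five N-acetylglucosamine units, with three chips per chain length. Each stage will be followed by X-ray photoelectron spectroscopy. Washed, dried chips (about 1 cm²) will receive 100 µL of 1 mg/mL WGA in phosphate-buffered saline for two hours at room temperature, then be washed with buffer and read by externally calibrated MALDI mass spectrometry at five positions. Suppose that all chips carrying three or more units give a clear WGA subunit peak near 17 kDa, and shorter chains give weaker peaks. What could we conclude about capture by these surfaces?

A peak near 17 kDa is the expected signature of WGA, because its non-covalent dimer largely dissociates during MALDI preparation. The question is what held the protein through washing.

Concentrated lectin could conceivably pile up as aggregates, or adsorb directly to exposed graphene. However, WGA is a stable, disulfide-rich protein normally soluble at 1 mg/mL in this buffer, and washing should remove loosely associated layers. Some direct adsorption is plausible, but to explain the pattern it would have to increase with sugar length on otherwise identically prepared chips. Longer hydrophilic chains should, if anything, reduce it. Background may therefore contribute to the weak peaks, but is unlikely to explain the stronger ones.

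MALDI intensity also varies with matrix crystallisation, and external mass calibration does not make it quantitative. That limits fine ranking, but is unlikely to divide chips consistently by chain length across five positions each.

The reasonable conclusion is that surfaces carrying three to five units capture WGA, most probably through sugar recognition, and retain it better than those with shorter chains. This agrees with WGA's established preference for N-acetylglucosamine oligomers. The result does not give affinities or absolute loading, or establish how much of the short-chain signal is specific.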